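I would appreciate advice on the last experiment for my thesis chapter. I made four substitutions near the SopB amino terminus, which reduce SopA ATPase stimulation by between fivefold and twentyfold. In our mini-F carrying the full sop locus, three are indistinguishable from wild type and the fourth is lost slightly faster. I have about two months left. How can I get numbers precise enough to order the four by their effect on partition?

The natural first move is to passage longer and score more colonies. That would refine differences that your construct may be compressing, because making Sop proteins beside sopC can mask substantial defects. Changing to a constitutive promoter is unlikely to help. Spend your time separating the genes from the centromere, which can widen slight effects to a hundredfold or more.

1. **Build the pair.** The test plasmid needs sopC, with both sop genes and all killing systems removed. Clone the entire sopAB operon, once per allele, into a compatible low-copy vector. Start with a pSC101 replicon, a lac promoter, a host without Lac repressor and minimal glycerol medium.

2. **Establish the range.** Run wild type and empty vector before any mutant. Adjust expression until wild type gives full stabilization, even if this takes well above native protein levels. Poor stabilization here shrinks every later comparison.

3. **Follow loss.** Select for the supply vector alone. Record the fraction of cells with the test plasmid initially (F₀) and after n generations (Fₙ), then use L = 1 − (Fₙ/F₀)^(1/n). Plate weak alleles early, as half the carriers vanish in about fourteen generations at 5% loss.

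4. **Order the alleles.** Divide each L by the wild-type value and show the partition-free rate as the upper limit. Graph loss against wild-type stimulation divided by mutant stimulation. Alleles at the limit cannot be ordered.

5. **Exclude other explanations.** Verify similar protein amounts and plasmid copy numbers, along with normal DNA binding, SopA interaction and self-association. If time allows, label the plasmid fluorescently. Fewer, brighter spots without a copy-number change point to clustering.

6. **Repeat your native-locus measurements.** Present them alongside the new ones.

In the chapter, explain that the original constructs show what mini-F tolerates, while the new ones rank alleles under sensitized conditions. The new rates are not natural rates, and neither set defines an activity threshold. The amplification rests on few alleles, and could involve either protein loading or protein excess.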